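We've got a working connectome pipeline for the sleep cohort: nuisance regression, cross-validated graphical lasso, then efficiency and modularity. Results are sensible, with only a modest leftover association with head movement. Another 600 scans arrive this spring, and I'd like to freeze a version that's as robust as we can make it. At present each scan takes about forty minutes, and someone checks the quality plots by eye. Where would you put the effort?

I'd put most of the effort into motion handling and automated quality control, then lock the environment. Speed comes last, since 600 scans take 400 hours, or about a day as 16 parallel jobs.

- Settle denoising on about 100 existing scans, blind to outcomes. Compare your current model with 24 motion terms plus aCompCor, with and without global signal regression, censoring at 0.2 to 0.3 mm. Regress the global signal out before fitting, since adding it as an extra lasso node does essentially nothing for motion. Judge by association with framewise displacement and split-half reliability. Keep your current model unless another clearly wins, and retain motion as a covariate.
- Check what cross-validation is doing to density. The chosen penalty varies with scan length and noise, and both efficiency and modularity depend on density. If density tracks motion or retained volumes, use a common density, say 10, 15 and 20%. Graphical lasso tends to stay motion-sensitive at about 5 to 25% even with matched densities, so add 30 and 40% and check the association at each, as the range may differ in your cohort. If you keep cross-validation, use contiguous blocks, since shuffled volumes leak across folds.
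- Account for vigilance. Dozing changes connectivity and may track the very sleep traits you study. Use EEG or eye monitoring if you have it, and otherwise record sleepiness and scan time.
- Automate flags for mean displacement above about 0.25 mm, under five clean minutes, poor registration, missing parcels and failed convergence. Calibrate them against your past visual ratings, then inspect only flagged scans and a random 10%.
- Stabilise the metrics. Fix how you treat negative weights and disconnected nodes, and run modularity about 100 times with recorded seeds.
- Freeze a container with pinned versions, the atlas and one configuration file. Keep ten reference scans, including some bad ones, whose outputs must reproduce after any change.

Save the denoised time series and unthresholded matrices so that later changes are cheap, with and without global regression, which can distort group differences. Compute Pearson networks as a sensitivity analysis. When the new data arrive, run the first 20 and compare acquisition parameters and quality distributions before launching the rest. Then reprocess the old scans with the frozen version, so that pipeline version isn't confounded with wave.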